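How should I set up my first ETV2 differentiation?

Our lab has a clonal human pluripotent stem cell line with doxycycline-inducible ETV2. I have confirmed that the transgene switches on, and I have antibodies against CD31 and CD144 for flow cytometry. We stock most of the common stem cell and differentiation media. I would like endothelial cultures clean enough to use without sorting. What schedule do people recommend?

Your biggest decision is the induction medium. An endothelial differentiation medium seems natural, but Advanced DMEM/F12-based LaSR can leave most cells unconverted. Even mTeSR tends to do better, and plain DMEM/F12 can exceed nine-tenths purity. Insulin lowers purity, although it cannot explain the whole difference, so leave out ITS, N-2 and standard B-27.

1. Seed single cells on Matrigel in mTeSR with ROCK inhibitor at 100,000–300,000 cells/cm².
2. The next day, when they are nearly confluent, switch to plain DMEM/F12 with only 1 µg/mL doxycycline for three days. Numbers will fall, so they need no room to grow.
3. Measure the CD31+CD144+ fraction, then replate at about 30,000 cells/cm² on collagen IV.
4. Recover numbers in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. Insulin is fine now.

This advice rests on a few high-copy clones, and results elsewhere are mixed. Run your usual medium alongside, try three densities, and compare both purity and yield per input cell.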